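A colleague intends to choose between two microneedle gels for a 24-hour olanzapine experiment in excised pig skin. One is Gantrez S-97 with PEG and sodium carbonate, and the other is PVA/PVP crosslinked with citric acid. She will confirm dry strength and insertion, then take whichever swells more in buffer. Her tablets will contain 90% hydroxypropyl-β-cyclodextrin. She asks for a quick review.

These criteria will select the wrong gel. Both pass the dry tests, and Gantrez wins on swelling, but a day beneath her tablets leaves its tips stranded in the skin. Glucose blanks would hide this, because it remains whole under them. PVA/PVP withdraws intact under either tablet and matches or exceeds Gantrez for olanzapine delivery. Should she consider a third gel, she must run it with her own tablet in hydrated skin for the entire day, then examine needles and tissue under magnification. For this experiment, she should use PVA/PVP.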